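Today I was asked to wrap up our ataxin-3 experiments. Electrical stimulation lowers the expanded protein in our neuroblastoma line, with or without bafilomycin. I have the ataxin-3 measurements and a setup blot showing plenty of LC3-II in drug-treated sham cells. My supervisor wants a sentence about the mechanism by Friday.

I cannot write "autophagy-independent" on the strength of sham cells. Stimulation may remove most of bafilomycin's LC3-II accumulation, leaving the block in doubt exactly when I need it. That possibility is only lightly documented, so I will check directly.

I will repeat vehicle and drug under both sham and stimulation, without washout, and harvest the instant the stimulator stops, before LC3-II can recover. If the normalized increase over vehicle is much smaller with stimulation than with sham, Friday's sentence will say that the block is unverified and autophagy remains possible.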